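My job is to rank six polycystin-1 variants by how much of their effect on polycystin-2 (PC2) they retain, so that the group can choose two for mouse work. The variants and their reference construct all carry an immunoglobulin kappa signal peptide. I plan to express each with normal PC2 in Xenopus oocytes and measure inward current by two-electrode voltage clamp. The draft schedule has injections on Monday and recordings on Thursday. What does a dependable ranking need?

Everything rests on having a PC2 current to compare against, and Thursday won't give me one. Wild-type PC2 looks silent at days 3–5, even at a dose that works on day 7. I need the whole week.

I could get an earlier signal from the gain-of-function mutant F604P, but it could send the wrong variants into mice. Polycystin-1 with this signal peptide roughly doubles wild-type current, yet it lowers the mutant's inward current. The mutation is probably responsible, although F604P is used at a third of the dose, so expression load or subunit ratio could contribute. Either way, I might score a working polycystin-1 as an inhibitor.

I'll give each oocyte 90 ng of wild-type PC2 mRNA, which is 50 nL at a final 1.8 µg/µL. The groups will be PC2 alone, PC2 with reference polycystin-1, and PC2 with each variant. I also need water-injected oocytes, and matching groups co-injected with the dominant-negative pore mutant D643K at 1:1 with wild-type mRNA. I'll include spares and shake everything continuously for seven days, starting with ND96 plus antibiotic at 16–18 °C.

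For recording, I'll use buffered 100 mM NaCl without added calcium. From a holding potential of −50 mV, I'll apply 400 ms steps from −100 to +100 mV in 20 mV increments and read the end of each step.

Before ranking anything, I need current that exceeds same-age water controls and is suppressed by D643K. Anything that resists points to leak or endogenous channels. PC2 alone should rectify slightly outward and persist during depolarization while the small background decays. Switching to 100 mM KCl should increase inward current and straighten the curve.

Then I can compare each variant's enhancement with that of the reference. I'm moving the rig booking to the following Monday and keeping wild-type PC2.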